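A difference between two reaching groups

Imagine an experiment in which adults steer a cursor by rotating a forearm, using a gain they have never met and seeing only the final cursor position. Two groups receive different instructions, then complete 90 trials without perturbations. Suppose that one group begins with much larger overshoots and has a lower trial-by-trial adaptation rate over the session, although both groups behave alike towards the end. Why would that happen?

The adaptation rate is approximately one minus the correlation between successive errors. It is calculated as −b1 in e[t+1] − e[t] = b0 + b1·e[t], where e is signed error. A string of diminishing overshoots makes neighbouring errors resemble each other and so lowers the rate. Different starting errors can thus masquerade as different adaptation.

People learning a new gain do have lower rates early than late. In a simulated learner, misjudging the initial gain shifts the session's rate while leaving late rates consistent. Learning the mapping is the likely explanation in people too, although their strategy may also change with practice.

Under either explanation, the phases need separate analysis. Find the robust mean error and its 95% confidence interval over each person's final 10 trials. Extend backwards one trial at a time to the beginning, and fit the rate in the stretch with the narrowest interval. This method's advantage is unproven in people, so check against a fixed late block. Remembering that independent noise alone yields rates near one, claim a group difference in steady adaptation only if the late estimates support it.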